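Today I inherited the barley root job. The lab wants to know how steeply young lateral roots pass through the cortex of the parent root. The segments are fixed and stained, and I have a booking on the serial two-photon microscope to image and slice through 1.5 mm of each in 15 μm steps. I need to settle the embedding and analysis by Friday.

The natural move is to trace straight through the stack. But smooth-looking planes can creep sideways, and 2 μm per cut would fake nearly 8° of slant. Aligning on the root would erase real slant too. So I'll embed 90 μm fluorescent agarose spheres alongside it, since each keeps one lateral centre across several slices. I'll match centres between planes, solve all plane offsets together by uncertainty-weighted least squares with one plane fixed, and subtract them before measuring angles. Our machine's creep is unknown, so I'll plot the offsets against depth.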